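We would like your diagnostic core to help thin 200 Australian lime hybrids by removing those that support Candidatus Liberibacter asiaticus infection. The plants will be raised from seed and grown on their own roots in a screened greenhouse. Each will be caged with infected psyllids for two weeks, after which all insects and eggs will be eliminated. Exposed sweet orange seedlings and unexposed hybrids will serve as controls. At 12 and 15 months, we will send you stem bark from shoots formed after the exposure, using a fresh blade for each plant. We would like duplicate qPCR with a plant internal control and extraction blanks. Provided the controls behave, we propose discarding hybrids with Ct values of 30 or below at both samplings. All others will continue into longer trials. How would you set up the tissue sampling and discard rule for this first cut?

The irreversible error in this screen is discarding a hybrid that does not actually support infection, so the rule depends on whether a strong positive could arise without bacterial multiplication in that plant. Because qPCR also detects dead cells and deposited inoculum, the source of the DNA matters.

Here there is no continuing outside source. An infected graft or susceptible rootstock could feed bacteria into resistant tissue, but these seedlings grow on their own roots and are inoculated by insects that are then eliminated, along with their eggs. The sampled shoots did not exist during feeding. A little inoculum might travel into them through the phloem, but it could hardly sustain a Ct of 30 or below a year later and again three months after that. Such readings are well clear of the detection limit of a standard assay, where trace contamination and nonspecific amplification cause most trouble. Fresh blades, extraction blanks and unexposed hybrids make two false positives from one plant less likely still.

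Negative results are weaker. Psyllid transmission is uneven, the bacterium is patchily distributed, and insects may feed less readily on some hybrids than on sweet orange, so infected orange controls cannot prove that every hybrid was inoculated. Those limitations, however, only send some susceptible plants into longer trials. That costs bench space and is acceptable in a first cut that makes no claim of resistance for the survivors. Bark is rich in phloem and therefore an appropriate tissue, while the plant internal control will expose failed extractions or substantial inhibition. Infected but symptomless plants will be removed, which is consistent with the stated aim.

The core should adopt the sampling and rule as proposed, testing bark from post-exposure shoots in duplicate at 12 and 15 months. With valid controls, hybrids reading 30 or below on both occasions can be discarded with high confidence that they support infection, and all others, including those with discordant results, should continue.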